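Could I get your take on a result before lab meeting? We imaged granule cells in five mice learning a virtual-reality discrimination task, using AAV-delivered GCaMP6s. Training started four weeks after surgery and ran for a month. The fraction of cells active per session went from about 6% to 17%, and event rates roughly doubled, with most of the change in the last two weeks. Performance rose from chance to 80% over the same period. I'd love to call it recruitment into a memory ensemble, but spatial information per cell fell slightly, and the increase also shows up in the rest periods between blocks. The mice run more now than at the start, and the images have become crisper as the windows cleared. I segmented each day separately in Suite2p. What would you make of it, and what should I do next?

I wouldn't call it recruitment yet. My first suspect is GCaMP6s itself, since strong expression can make granule cells hyperexcitable and cause seizures, typically six to eight weeks after injection. The late rise, increase at rest and weaker spatial coding all fit, though the link isn't settled and learning could still contribute.

I'd check these in order:

1. Screen population fluorescence for huge events with a slow build-up, rapid rise and long plateau. Imaging can miss seizures, so record 24 to 48 hours of video EEG weekly, starting now, as they can subside. Report affected mice, tell your vet and analyze them separately.
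2. Compare early and late images for rising baseline brightness, filled nuclei and slower decays. Exclude filled cells and reanalyze, though that won't undo network hyperexcitability.
3. Test for improved detection. Clearer windows reveal smaller events, and Suite2p favors active cells, so your denominator shifts daily. Track the same cells with ROICaT or CellReg, and add noise to late sessions to match early ones.
4. Compare sessions at matched running speeds and during true immobility. Running recruits granule cells, but explains the rest effect only if mice move then too.

If the increase survives, ask whether newly active cells discriminate the stimuli and whether their appearance follows each mouse's learning better than days since injection. The decisive control is untrained mice running in the same setup at matched expression times, plus histology. For the next cohort, use GCaMP6f at the lowest usable titer. Transgenics are another option, though some lines show epileptiform activity.

For lab meeting, present it as increased activity during training with the cause unresolved, and show early and late mean images side by side.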